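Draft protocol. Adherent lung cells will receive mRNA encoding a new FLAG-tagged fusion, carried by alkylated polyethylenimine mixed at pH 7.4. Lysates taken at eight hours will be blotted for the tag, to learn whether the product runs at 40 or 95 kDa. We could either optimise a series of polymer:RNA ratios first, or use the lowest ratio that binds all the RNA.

Comments. The native protein won't confuse the blot, since it lacks the tag. The carrier, though, is only just sufficient for binding, which may be too little for dispersion. Such preparations can aggregate even when well loaded and strongly positive, and probably settle onto cells, raising both expression and toxicity. That would distort a comparison of potency or survival.

You are asking only where a band runs. A heavier dose changes its intensity, but not the length of the protein encoded, so take the second route.

1. Mix at the lowest fully binding ratio, and transfect.
2. Lyse at eight hours with protease inhibitors, including untransfected cells.
3. Blot beside a ladder, and read the band's position.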